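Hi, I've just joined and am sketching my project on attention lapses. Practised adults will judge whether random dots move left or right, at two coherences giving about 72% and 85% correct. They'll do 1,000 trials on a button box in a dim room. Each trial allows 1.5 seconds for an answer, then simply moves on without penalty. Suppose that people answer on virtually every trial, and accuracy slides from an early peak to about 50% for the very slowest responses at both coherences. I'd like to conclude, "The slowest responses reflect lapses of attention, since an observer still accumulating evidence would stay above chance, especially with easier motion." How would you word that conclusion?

Your sentence depends on what an attentive observer would do on a slow trial, so let us work that out. Imagine someone adding up noisy motion evidence until the total reaches a threshold for left or right. If the threshold and the average evidence quality stay fixed, slow answers are about as accurate as fast ones. Under those assumptions, a fall to 50% would indeed need something extra, such as a lapse.

Now consider the 1.5 second limit. Practised people can learn to answer in time by demanding less evidence as the limit approaches. Trials that last longest are those where the total has hovered near zero, and if the threshold shrinks to almost nothing, the answer is nearly a coin toss despite full attention. Easier motion does not rescue it. Fewer easy trials last that long, but those that do are precisely the ones where the evidence cancelled out.

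Does the lack of a penalty remove this worry? It does not, because people generally try to answer before a trial ends anyway, though studies disagree on whether they lower their threshold to do so. Their almost never missing fits that strategy, although it does not prove it. Even if responses finish well before the limit, evidence quality can vary between trials, and the slowest will tend to be those with the least useful signal, again pulling accuracy towards chance.

Other concerns matter less. Occasional wrong button presses could hardly erase all accuracy, and 1,000 trials per person should describe the slow tail reasonably across a group. More trials, however, cannot separate explanations that predict the same curve.

I would write: "Accuracy fell to about chance for the slowest responses at both coherences. This does not by itself identify attention lapses, because an attentive observer who accepts weaker evidence as the deadline approaches can produce the same pattern." I am confident that the original inference does not follow, though lapses may still contribute.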